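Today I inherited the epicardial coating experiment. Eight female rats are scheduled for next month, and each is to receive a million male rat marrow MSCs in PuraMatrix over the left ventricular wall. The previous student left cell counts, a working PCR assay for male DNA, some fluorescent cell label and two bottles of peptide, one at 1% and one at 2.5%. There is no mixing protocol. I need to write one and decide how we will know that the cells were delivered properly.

The tempting first step is to neutralize this acidic peptide, and my protocol must explicitly forbid it. NaOH creates dense aggregates, which are the suspected reason that more cells die. Sonicating them brings viability back, but almost all of that material comes off a beating heart within an hour. A cohesive coat probably has to finish forming on the heart itself. Without base, the cell mixture will be at pH 4–5, and marrow MSCs can bear that for an hour.

Concentration is the thing to get right. Below 0.8% the coat holds poorly, and from 1.2% viability falls quickly. I will aim for 0.9%, midway through the 0.8–1.0% range. The 1% bottle cannot reach that range by equal mixing, so I will use the stronger one.

1. I will sonicate the 2.5% stock to reduce its viscosity.
2. Stock volume equals final volume × target concentration ÷ stock concentration, so each rat needs 80 × 0.9 ÷ 2.5, or about 29 µL.
3. I will add 11 µL of 36% sucrose, making 40 µL at roughly 10% sucrose. This will not start gelation.
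4. I will suspend one million labeled cells in 40 µL of Hanks' balanced salt solution.
5. When the heart is exposed, I will gently pipette the two together. Salt starts gradual gelation, leaving at least twenty minutes for handling.
6. I will spread it over the wall one drop at a time.

Before surgery, I will try several concentrations and compare dead-cell staining with saline controls at 10 and 60 minutes. I will also hold 20 µL on a vertical slide for five minutes and discard any formulation that runs. Passing does not prove retention, since the sonicated, neutralized material passes too. I therefore need to find labeled cells on a heart after an hour with the chest closed. Male DNA can estimate how many stayed, but cannot show that they are alive.

The neutralization evidence is thin, which makes these checks worthwhile. Holding the mixture beyond an hour would need separate testing.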